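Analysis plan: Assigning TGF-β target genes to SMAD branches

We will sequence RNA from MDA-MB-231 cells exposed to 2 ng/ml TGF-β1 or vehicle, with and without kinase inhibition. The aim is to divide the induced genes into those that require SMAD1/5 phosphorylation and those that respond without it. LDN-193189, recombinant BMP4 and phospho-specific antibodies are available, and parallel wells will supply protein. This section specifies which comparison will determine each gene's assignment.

Assignments will compare TGF-β induction without inhibitors against induction under 1 µM LDN-193189 plus 0.25 µM SB-431542. In this line, that combination eliminates detectable TGF-β-induced phospho-SMAD1/5 while largely preserving phospho-SMAD2. Both will be blotted at one hour.

LDN-193189 alone will not define independence. Although it blocks BMP4-induced phosphorylation, it leaves part of the TGF-β-induced signal, so dependent genes could be misfiled despite a clean BMP4 control.

ID1 and ID3 induction should drop sharply while JUNB induction persists. Genes that remain induced under the combination will be classed as not requiring the SMAD1/5 response.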